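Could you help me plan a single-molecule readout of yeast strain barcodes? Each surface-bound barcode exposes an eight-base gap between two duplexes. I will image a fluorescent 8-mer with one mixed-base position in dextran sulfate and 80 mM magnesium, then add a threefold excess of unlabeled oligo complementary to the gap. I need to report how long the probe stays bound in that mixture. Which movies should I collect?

Collect movies without competitor, then with matched and single-mismatch competitors separately, including your working concentration. Extract dwell times and total localizations from each.

Probe-only movies would suffice if the competitor merely occupied empty gaps. Under conditions like yours, however, a matched competitor can markedly shorten measured dwells, even with no designed toehold. The evidence is limited and labs disagree, so let your own comparison decide. If dwells hold steady while binding drops, keep the probe-only value. If they shorten, report the dwell measured at your threefold excess.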